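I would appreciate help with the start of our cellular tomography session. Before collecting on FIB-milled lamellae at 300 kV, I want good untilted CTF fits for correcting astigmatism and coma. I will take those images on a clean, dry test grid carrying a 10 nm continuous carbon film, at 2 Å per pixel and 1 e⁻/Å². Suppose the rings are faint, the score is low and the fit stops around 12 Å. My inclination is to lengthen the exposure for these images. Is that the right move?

Yes, lengthen it. The case in which extra dose disappoints is an untilted image through a cellular lamella. There, local thickness limits how far the fit extends, and going from about 1 to 9 e⁻/Å² raises the confidence score with little change in fitted resolution.

Your tuning images will be of 10 nm of clean, dry carbon. Such a film produces very little inelastic or multiple scattering and spans a negligible range of defocus. It also has no ice to be contaminated or badly vitrified. None of the possible reasons for a thick lamella's poor fit is present. At 1 e⁻/Å², the film's weak rings are simply buried in counting noise, and more electrons bring them out. Carbon tolerates the exposure well, and none of it comes out of your cells' dose budget.

Here is the plan.

1. Bring a flat area of the film to eucentric height, using the magnification and illumination intended for collection, so that the tuning carries over.
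2. Set about 1–1.5 µm underfocus, which puts several well-separated rings in the power spectrum.
3. Increase the exposure time to give about 20–30 e⁻/Å². Leaving the beam intensity alone keeps the detector at its normal counting rate.
4. Fit the CTF with the usual voltage, spherical aberration and pixel size. The rings will be clearer and will be measurable further out.
5. Run the objective astigmatism correction until the rings are round.
6. Run coma-free alignment with the same longer exposure, then finish with the customary last pass on astigmatism.

Save about 25 e⁻/Å² as the exposure in your carbon tuning preset, complete the alignments with it, and load the lamella grid.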